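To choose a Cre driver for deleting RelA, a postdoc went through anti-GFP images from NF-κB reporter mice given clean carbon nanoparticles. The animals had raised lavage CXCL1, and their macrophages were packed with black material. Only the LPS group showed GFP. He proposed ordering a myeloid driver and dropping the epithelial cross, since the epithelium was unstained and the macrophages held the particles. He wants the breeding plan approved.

Approving this plan could mean months spent deleting RelA in the wrong cells. Carbon can inflame the lung without visible reporter staining anywhere, even when LPS works, and engulfing particles does not demonstrate an inflammatory response.

Before ordering, he should isolate type II cells and neutrophil-free macrophages from exposed and vehicle mice, then quantify Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz by qPCR. The driver should target whichever population reproducibly induces several genes, with no requirement for GFP. That may well be epithelium. The knockout can then test whether those cells initiate inflammation.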